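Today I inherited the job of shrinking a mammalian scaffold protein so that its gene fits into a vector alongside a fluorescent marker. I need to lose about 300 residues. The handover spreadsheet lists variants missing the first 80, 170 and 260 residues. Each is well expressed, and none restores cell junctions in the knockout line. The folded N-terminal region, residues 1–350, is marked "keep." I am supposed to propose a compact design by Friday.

The usual move would be to accept that label and find savings elsewhere, but it rests on three proteins that all contain a severed piece of the same region. Such a stump could misfold or inhibit the rest of the scaffold while expression looks healthy. I may be looking at one artifact three times. A longer deletion could rescue junctions where the shorter ones failed, and it would also solve my size problem.

So I need that construct before I design anything. I will check the boundary against conservation and predicted structure, then start variants near residues 345, 355 and 365. I will also express the N-terminal region alone. Everything gets scored for junction rescue, however odd its localization, on a scale where empty vector is 0% and the intact scaffold is 100%. Any recovery gets repeated in independently derived lines.

I cannot predict whether this will work, since it is unclear how often activity comes back. If it does, I must judge whether the level is enough for our purpose. If clean removals accumulate and bind partners but never rescue, I will keep the region.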